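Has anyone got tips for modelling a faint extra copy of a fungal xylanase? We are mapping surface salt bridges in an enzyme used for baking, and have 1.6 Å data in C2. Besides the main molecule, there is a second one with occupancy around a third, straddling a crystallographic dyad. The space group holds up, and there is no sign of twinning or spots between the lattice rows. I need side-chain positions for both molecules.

Most people would turn the contour down, but that brings up the dyad-related copy too, and you could mistake its water for the tip of your lysine.

Give the copies separate places in an artificial cell three times as long. Find an axis where the pattern of molecule, mate and empty site packs cleanly and obeys C2. Supposing it is a, apply (3h, k, l) in REINDEX. Include the main molecule at shifts of 0, a and 2a, and the faint one once, with every occupancy at 1.

What matters most is expanding your existing free-R set to cover the reflections you never measured. REFMAC5 then uses calculated values for those map terms, and the overlap clears.

Build in Coot, cloning one corrected main molecule to the other positions before every NCS-restrained refinement. Afterwards, fold everything back into the real cell, drop the clones and put the faint molecule and its solvent at 0.33. Refine once against the original data and deposit that version.

This has not been widely tried, and the map largely echoes your model. Trust a salt bridge only if its geometry and the real-cell difference map agree, and check R-free too.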